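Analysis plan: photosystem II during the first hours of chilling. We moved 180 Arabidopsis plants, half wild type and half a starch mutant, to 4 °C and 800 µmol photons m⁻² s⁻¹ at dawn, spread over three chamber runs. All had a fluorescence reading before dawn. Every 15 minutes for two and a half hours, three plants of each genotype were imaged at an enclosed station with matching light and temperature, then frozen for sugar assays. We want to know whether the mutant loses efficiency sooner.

These data arise from saturating pulses, which briefly close the photosystem II reaction centres so that maximum fluorescence can be recorded. When the same plants are measured more often than hourly through days of cold and bright light, the pulses may themselves inhibit photosynthesis, although the evidence is only preliminary. Here, each plant is frozen after its single daytime measurement. The 15 minutes separate different plants, so none carries a history of repeated pulsing into its reading. We will keep every time point and analyse the series in the ordinary way.

1. Match each plant's daytime images to its own predawn Fo and Fm. Calculate Fv/Fm = (Fm − Fo)/Fm to see whether the genotypes started alike.
2. From steady fluorescence F′ and the maximum in the light Fm′, calculate operating efficiency, ΦPSII = (Fm′ − F′)/Fm′, and non-photochemical quenching, NPQ = Fm/Fm′ − 1.
3. Where the measurement included a second pulse after two minutes of darkness, use that maximum, Fm″, to calculate fast NPQ = Fm/Fm′ − Fm/Fm″ and slow NPQ = Fm/Fm″ − 1. Interpret the slow part as a mixture of zeaxanthin-related quenching, chloroplast movement and photoinhibition.
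4. Model each trait against genotype, time and their interaction, with run as a block. Each plant contributes one observation, and the interaction tests whether the time courses differ.
5. Estimate the variance due to run and genotype, using the wild type as the reference across runs. Three runs give only a rough estimate, but we will distrust comparisons for any trait where run dominates.
6. Plot both time courses with confidence intervals at the full 15-minute resolution.

An earlier fall in the mutant's ΦPSII will be read as a faster loss of efficiency under cold, bright conditions. The sampling schedule needs no extra control group.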